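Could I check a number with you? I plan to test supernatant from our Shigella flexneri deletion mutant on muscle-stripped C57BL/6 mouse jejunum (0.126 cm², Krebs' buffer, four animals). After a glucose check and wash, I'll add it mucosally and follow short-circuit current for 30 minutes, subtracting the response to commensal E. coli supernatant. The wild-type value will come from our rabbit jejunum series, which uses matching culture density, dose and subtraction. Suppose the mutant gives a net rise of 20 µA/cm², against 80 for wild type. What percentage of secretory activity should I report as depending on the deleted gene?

Short-circuit current measures net ion transport by the tissue, so its rise depends on both what is in the supernatant and how strongly that epithelium responds. Mouse and rabbit jejunum can differ in toxin receptors, transporter abundance and secretory capacity. Matching the dose and dividing by area won't equalise those, and subtracting E. coli only removes background.

The arithmetic gives (80 − 20)/80, or 75%, but you've changed species along with strain. Could that explain a gap this large? A severalfold difference in responsiveness is quite plausible. If wild type gave 20 µA/cm² in mouse, the deletion would have removed nothing, whereas if it gave 40, it would have removed half. Your glucose check confirms that the tissue absorbs, but can't calibrate its toxin sensitivity.

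So you can't report a percentage from these numbers. Run wild type, mutant and E. coli on adjacent segments from the same four mice, rotating their positions. Provided wild type gives a clear response, calculate 100 × (1 − net mutant/net wild type) from those paired measurements.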